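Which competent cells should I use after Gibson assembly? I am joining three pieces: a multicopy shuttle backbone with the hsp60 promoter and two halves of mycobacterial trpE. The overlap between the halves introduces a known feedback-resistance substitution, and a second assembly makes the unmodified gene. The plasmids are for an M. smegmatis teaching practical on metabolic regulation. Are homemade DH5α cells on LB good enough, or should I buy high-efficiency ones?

Desalt the mutant assembly and electroporate it straight into M. smegmatis, plating everything. However the DNA is joined, hsp60 is active in E. coli, where deregulated TrpE is probably toxic. Even excellent DH5α cells might give you only the unmodified construct, and you cannot rely on LB or the missing partner subunit to help. Verify mycobacterial colonies by junction PCR, then sequence amplicons of the promoter and whole insert. Evidence for this is sparse, so try a little of both assemblies in DH5α if you want your own check.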